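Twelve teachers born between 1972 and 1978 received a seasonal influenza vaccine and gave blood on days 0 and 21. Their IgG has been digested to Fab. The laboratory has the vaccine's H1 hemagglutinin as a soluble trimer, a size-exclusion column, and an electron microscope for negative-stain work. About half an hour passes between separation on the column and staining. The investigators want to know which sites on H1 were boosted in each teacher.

The design follows from what a Fab must do to be seen.

A memory B cell binds antigen through many receptors, so even weak binding can activate it. A Fab has only one binding site. Once the column removes free Fab, and assuming no rebinding, the bound population B decays as dB/dt = −k_off × B, where k_off is the dissociation rate. The surviving fraction is therefore exp(−k_off × t).

At 1,800 seconds, rates of 0.0001, 0.001 and 0.01 per second leave 84%, 17% and essentially nothing. Neither Fab input nor incubation time enters this fraction. The rate does depend on the antigen, however, and a recalled antibody may hold its priming strain far longer than the vaccine strain. That leads to these steps.

1. Supply likely earlier antigens. For these birth years, add H1 trimers from 1977–1986 and around 1999 to the vaccine trimer.
2. Because older strains also capture existing antibodies, test both days on every antigen. Because strains look alike in stain, keep them separate. This gives six complexes per teacher.
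3. Incubate about 500 µg of Fab/Fc digest with 10 µg of trimer for 16–20 hours at room temperature. Purify and promptly stain at about 20 µg/mL, holding t constant.
4. Collect 100,000–400,000 particles each, reading occupancy from side views and separating adjacent epitopes by three-dimensional classification.
5. Since counts mix affinity with abundance, compare days only within an antigen. The boosted set is the union of sites that appeared or increased.
6. Test sites exclusive to older strains by paired-serum competition. If possible, measure a matching monoclonal Fab's kinetics on both antigens, where weaker but real vaccine binding supports recall. Image it at threefold molar excess after an hour's incubation, omitting the column.

Direct evidence is sparse, and loss on the column remains an untested explanation. A pilot on several teachers will show whether the older trimers add sites. Anything still unseen should be reported as undetected.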